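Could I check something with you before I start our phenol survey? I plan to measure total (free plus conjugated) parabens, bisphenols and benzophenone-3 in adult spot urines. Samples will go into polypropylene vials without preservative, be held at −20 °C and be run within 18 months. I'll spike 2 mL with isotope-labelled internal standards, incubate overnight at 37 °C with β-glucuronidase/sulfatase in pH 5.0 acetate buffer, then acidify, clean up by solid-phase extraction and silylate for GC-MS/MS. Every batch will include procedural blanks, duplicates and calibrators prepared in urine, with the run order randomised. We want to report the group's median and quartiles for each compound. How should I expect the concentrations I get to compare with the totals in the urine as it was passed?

Let's follow a sample and a calibrator side by side and see where they differ. First, only the sample spends up to 18 months at −20 °C, and internal standards added afterwards cannot correct for storage losses. However, these phenols and their conjugates are fairly stable in frozen urine. The likeliest change is some cleavage of conjugate to free phenol, which leaves our total unchanged. To move the quartiles appreciably, we would need to destroy the parent compounds in many samples, for example by microbial hydrolysis of parabens, and prompt freezing largely stops that.

Next, the sample contains mostly conjugates, while our standards are presumably free phenols. The labels correct for losses during incubation, extraction and silylation, but incomplete deconjugation would not cancel. Sulfates are the slower substrates and matter particularly for parabens. Still, an overnight incubation at pH 5 with adequate amounts of both enzyme activities should leave little uncleaved.

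Finally, the calibration urine may bring its own phenols. If we treated that background as zero, we would subtract it from every sample, and for methylparaben in an ordinary pool it could rival our median. It would show plainly as a signal in the unspiked calibrator, though, and is handled in the usual way by choosing low-background urine and accounting for its native content. The procedural blanks cover the separate contribution from reagents and labware.

So we should expect concentrations close to the totals in the urine as passed, within ordinary analytical error of roughly 10 to 20% when comfortably above the quantification limit. We can go ahead with storage at −20 °C and report medians and quartiles without a storage correction, marking any that fall below that limit.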